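Use a small volume for subconjunctival drug crystals

A fixed dose of slowly dissolving sunitinib pamoate microcrystals gives higher retinal and corneal levels one week after subconjunctival injection when it goes in a small volume. Compared with 5 µL, retinal levels of drug plus active metabolite are roughly 20-fold lower with 100 µL in rats and 5-fold lower with 500 µL in rabbits. In rat cornea, expect about a third of the level. Diluting this much to cover more sclera therefore costs you most of the tissue concentration at one week.

A possible but untested explanation is that a spread-out depot loses more drug to conjunctival blood vessels and lymphatics. A large bleb could instead leak back through the needle track. A small volume helps either way.

First, choose particles loaded highly enough for the dose to fit. At 50% drug loading, 200 µg of sunitinib fits in 5 µL at 80 mg/mL solids. Particles with 7% loading need about seven times that volume.

Next, suspend the crystals. Saline with 0.04% polysorbate 80 and 0.5% methylcellulose, delivered through a 27-gauge needle, is workable. Mix just before injecting, because polysorbate can dissolve the crystals or make their sizes uneven within a day.

Then inject the whole dose in 5 µL in rats or rabbits. Placing it posteriorly for the retina and anteriorly for the cornea works, though it has not been shown to beat other placements.

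The advantage is known for this one formulation at one week, in albino rat and rabbit retina and in rat cornea. It isn't established for other drugs, solutions, other time points, or pigmented or larger eyes. The best volume and the effects of volume on total exposure, efficacy and tolerability aren't established either.

In another system, compare identical drug and excipient masses in a small volume and your usual one, in several animals each. Confirm that equal doses leave the needle, assay swabs of any leakage, and measure target tissue levels at day 7. If one volume gives clearly higher levels, use it. If levels match with little scatter, keep the convenient volume. Substantial drug on the swabs shows leakage, so reduce volume or improve sealing. Clean swabs argue against immediate leakage but do not prove clearance through vessels.

A larger volume is right when a bigger eye needs more drug at the same concentration and can hold it. In pigs, where the rat dose gives lower retinal levels, 2 mg in 50 µL is workable. If a suspension clogs or doses inconsistently, dilute only as far as needed. A wide bleb also suits brief conjunctival coverage, as with local anesthetic. Otherwise, for these crystals in rats or rabbits, inject 5 µL.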